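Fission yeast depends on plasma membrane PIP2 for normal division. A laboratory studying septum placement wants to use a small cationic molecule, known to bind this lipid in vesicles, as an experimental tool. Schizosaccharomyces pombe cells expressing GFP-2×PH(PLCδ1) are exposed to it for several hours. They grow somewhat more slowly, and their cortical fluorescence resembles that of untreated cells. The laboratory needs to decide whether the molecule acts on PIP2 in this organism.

Most people would first raise the dose, assuming that too little compound had entered. Yet at normal PIP2 levels, this reporter can remain at the cortex for hours while a binder disrupts signaling, probably because the reporter competes better for the lipid. Lower PIP2 partway before blaming uptake.

The evidence for this approach comes from neomycin in budding yeast, so enzyme strength and timing must be established afresh in fission yeast.

1. Place mammalian PI3K p110α, which converts PIP2 to PIP3, under a regulated promoter. Use a system such as thiamine-repressible nmt1 or its weaker derivatives in place of budding yeast galactose induction. Make matching kinase-dead controls.

2. Calibrate the depletion, giving this step the most care. For imaging, start with myristoylated p110α and adjust expression until labeling is intermediate. Avoid CAAX-anchored p110α, which can leave almost nothing for the compound to remove.

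3. Image active and kinase-dead strains with and without compound. Count over 100 cells per group in each of at least three experiments, choosing final numbers from a pilot.

4. Subtract the treated percentage of labeled cells from the untreated percentage in each strain. Sequestration predicts a larger drop with active enzyme. List cortical spots separately, as they may reflect general membrane reorganization.

5. Test growth in cells lacking the reporter. Use soluble p110α, confirming that it is harmless alone, and spot serial dilutions on inducing and repressing plates with a tolerated dose. Look for greater inhibition than in kinase-dead cells on the same medium.

6. Repeat with phospholipase C overexpression against empty vector. Also substitute calcofluor white for the compound. Absence of an interaction there argues against general wall stress.

Agreement between imaging and growth supports reduced PIP2 availability. Measure total PIP2 before describing the molecule as a sequestering agent, since lipid loss could produce the same pattern.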